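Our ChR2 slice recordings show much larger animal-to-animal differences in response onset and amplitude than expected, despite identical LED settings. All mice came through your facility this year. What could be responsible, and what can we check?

My best bet is variable ChR2 expression, since weakly expressing axons reach threshold later and fewer are recruited. In order, I would check the following:

1. Check whether you are pooling injected mice with reporters such as Ai32. Reporters can respond later, probably from lower expression, so analyze onset separately by route. With strong flashes, sweep-to-sweep jitter can be equally low in both, so tight timing does not rule this out.
2. For injected mice, compare virus lot, dose, freeze-thaws, placement and expression time. Use one lot and a fixed interval, typically four to six weeks for terminals.
3. For transgenics, check zygosity, background and which parent carried Cre. Keep copy number constant and re-genotype outliers, including for germline recombination.
4. Slice health, cutting angle and recording position change the available input. Standardize these, match ages and keep series resistance below about 20 megohms.
5. Identical LED settings can deliver different light. Measure power under the objective, fix the aperture and hold bath temperature within a degree.

The quickest test is to image EYFP in saved slices at identical exposure, then plot onset and amplitude against brightness, lot and recording date. A relationship with brightness points to expression, while clustering by date suggests the rig or solutions. Send us the animal IDs so we can check for shared litters or shipments.

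Next time, run a power series with 1 to 2 ms pulses and compare cells at a fixed multiple of threshold. If amplitudes still vary, normalize to a neighboring reference cell type in each slice, and treat the animal as your statistical unit.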